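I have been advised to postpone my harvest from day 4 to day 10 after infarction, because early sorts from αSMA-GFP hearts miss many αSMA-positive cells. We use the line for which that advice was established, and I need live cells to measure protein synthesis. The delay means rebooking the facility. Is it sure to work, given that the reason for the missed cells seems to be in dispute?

Yes, you can rely on day 10 for isolating live αSMA-positive cells from infarcted hearts of that line. Reporter and protein then agree closely in both directions: most green cells contain αSMA, and most cells with αSMA are green. Close agreement still leaves the occasional mismatched cell. On day 4, the green cells are also mostly αSMA-positive, but about four in five cells with the protein lack GFP.

The dispute does not affect your decision. GFP might trail the protein as cells switch it on, or the missed cells might be vascular mural cells that never turn green. The later sort works whichever is right, and you need no pilot to justify it. What you give up is the early biology, since your measurements will describe day 10 cells.

If you also keep the GFP-negative fraction, stain some for αSMA before calling it negative for the protein. Rebook for day 10, digest the ventricles, exclude dead cells with 7AAD, set GFP background on uninjured fibroblasts, and collect the GFP-positive cells for your synthesis assay.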